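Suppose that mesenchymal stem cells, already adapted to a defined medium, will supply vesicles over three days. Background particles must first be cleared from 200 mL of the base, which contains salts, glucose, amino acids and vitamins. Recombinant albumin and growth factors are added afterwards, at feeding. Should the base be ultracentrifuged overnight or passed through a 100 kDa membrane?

Sieving a culture ingredient raises the question of what is retained besides the particles. With serum, this membrane withholds most of the protein and much growth factor activity, so stem cells can slow down while still looking viable.

For that to happen, the proteins must be in the liquid being filtered. This base contains only small solutes, far below the cutoff, and the proteins never meet the membrane. An overnight spin would therefore preserve nothing extra and take much longer.

Choose ultrafiltration. Pass the base through the 100 kDa unit, collect and sterilise the filtrate as usual, and add the supplements at their normal concentrations.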